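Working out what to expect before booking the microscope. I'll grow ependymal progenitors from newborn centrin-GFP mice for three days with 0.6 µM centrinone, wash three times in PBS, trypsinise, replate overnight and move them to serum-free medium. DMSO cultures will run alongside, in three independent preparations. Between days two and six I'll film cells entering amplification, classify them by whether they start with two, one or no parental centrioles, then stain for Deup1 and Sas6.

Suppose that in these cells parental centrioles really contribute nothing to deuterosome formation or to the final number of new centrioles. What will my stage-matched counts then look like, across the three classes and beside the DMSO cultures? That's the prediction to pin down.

The counts should look alike in all four groups. At a given stage, cells starting with two, one or no parental centrioles should have overlapping distributions of Deup1-positive deuterosomes, similar numbers of Sas6-positive procentrioles per deuterosome, and similar final numbers of new centrioles, all matching DMSO. I expect several tens of centrioles per cell, with a wide spread and no consistent downward trend from two to one to none. Cells without parental centrioles will lack the procentrioles that normally grow on them, but on this hypothesis the total is made up elsewhere.

The reason is that centrinone only sets the starting condition. It inhibits Plk4 while progenitors divide, so the existing centrioles are diluted among the daughters. If those centrioles contribute nothing to either outcome, losing them leaves both unchanged.

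Could the drug linger and alter amplification in its own right? It would have to remain active, or leave Plk4 disturbed, for days. It binds reversibly, and three washes, trypsinisation, replating and another medium change will dilute it far below the working concentration. Filming starts roughly three days or more after washout, whereas active Plk4 turns over within hours, so any excess that built up under inhibition should also have cleared. All three classes share the same exposure, too, and the treated two-centriole cells beside DMSO already provide the comparison for drug history. Carryover gives me no reason to change the prediction.

Stage matching matters because deuterosomes appear, load and then disappear, and Sas6 is lost as centrioles mature. I'll therefore compare Deup1 and Sas6 counts during amplification and take final numbers from centrin-GFP after disengagement. With each preparation treated as one replicate, the ratio of each class to its DMSO control should scatter around one.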